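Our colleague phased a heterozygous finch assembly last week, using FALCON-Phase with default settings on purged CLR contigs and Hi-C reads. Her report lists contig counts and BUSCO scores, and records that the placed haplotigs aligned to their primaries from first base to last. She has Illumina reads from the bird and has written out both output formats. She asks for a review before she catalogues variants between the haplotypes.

The default run is appropriate. FALCON-Phase loses sequence when structurally different haplotig ends fail to align, because it retains only the aligned span. In that situation, placement should be changed to keep entire haplotigs. Hers aligned from first base to last, so the retained span already is the entire haplotig, and an edit would recover nothing.

She should keep this run and finish the routine Merqury check on both phases together. She can then call variants by aligning unzip-style haplotigs to the phased primaries, reserving the pseudohaplotypes for scaffolding and annotation.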